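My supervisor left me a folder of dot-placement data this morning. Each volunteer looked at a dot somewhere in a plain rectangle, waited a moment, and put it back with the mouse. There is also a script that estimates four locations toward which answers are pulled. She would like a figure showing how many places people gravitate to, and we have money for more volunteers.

The script will say four whatever people do. Starting its points at the corners might improve the fit, but four would still be my assumption. For now, I can only label that count as imposed and possibly too low.

Could I just smooth the existing clicks? After one reproduction they may look uniform. I need the bias to accumulate, so I will give each answer to a fresh volunteer as their target. That means about 500 uniformly seeded chains and about 20 rounds, or more if the distribution keeps moving. Each trial gets one second of viewing, one second of waiting and a randomly displaced rectangle for the answer.

Then I will map the last positions with Gaussian kernels about 0.025 of image size wide. I expect unequal, sometimes stretched patches toward sides and corners. I will trust those that survive halving the chains and changing the kernel, and check that nearby errors point together, since low noise alone can gather responses. My caption needs the exposure and smoothing, because either could change the number.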